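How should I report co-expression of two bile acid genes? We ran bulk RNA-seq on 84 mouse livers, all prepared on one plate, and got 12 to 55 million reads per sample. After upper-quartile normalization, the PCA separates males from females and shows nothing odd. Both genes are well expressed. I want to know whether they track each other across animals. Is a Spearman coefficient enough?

Most people would simply correlate the normalized values. However, many genes are not proportional to library size, so one scaling factor per sample can leave depth trends that create or hide strong correlations, even on one plate with a clean PCA.

First calculate each normalized gene's Spearman correlation with log library size. Without dependence, about 95% should lie within ±2/√n, here ±0.22. Inspect both tails and your two genes. If dependence appears, correct gene-wise, for example by regressing each gene's log expression on log library size and correlating the residuals. Check first that depth does not track biology, which correction could erase.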